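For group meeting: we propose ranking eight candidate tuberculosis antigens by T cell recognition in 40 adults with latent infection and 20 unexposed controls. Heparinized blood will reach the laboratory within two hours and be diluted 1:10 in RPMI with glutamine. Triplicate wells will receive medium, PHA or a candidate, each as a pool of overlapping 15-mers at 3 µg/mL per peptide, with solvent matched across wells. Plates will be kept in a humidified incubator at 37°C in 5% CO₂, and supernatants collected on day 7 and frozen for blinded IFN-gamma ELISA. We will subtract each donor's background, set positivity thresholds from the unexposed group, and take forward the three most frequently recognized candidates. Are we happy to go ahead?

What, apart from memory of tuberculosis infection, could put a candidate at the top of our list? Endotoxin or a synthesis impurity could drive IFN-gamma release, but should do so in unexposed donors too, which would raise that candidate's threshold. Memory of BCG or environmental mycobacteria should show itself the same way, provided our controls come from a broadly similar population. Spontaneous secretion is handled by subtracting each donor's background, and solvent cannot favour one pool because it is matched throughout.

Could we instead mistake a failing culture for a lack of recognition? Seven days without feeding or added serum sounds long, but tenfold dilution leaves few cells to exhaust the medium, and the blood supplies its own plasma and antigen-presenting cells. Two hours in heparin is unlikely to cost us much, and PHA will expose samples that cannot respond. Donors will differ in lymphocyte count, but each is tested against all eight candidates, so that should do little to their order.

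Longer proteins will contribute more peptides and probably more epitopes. Those epitopes only count while they last, however. Which of our wells shows that a peptide can sustain a response for seven days in plasma? None does, since PHA says nothing about peptide survival. Whether this matters is a question only experiment can answer. Short peptides can read close to zero in week-long whole blood even when donors recognize them overnight, possibly because blood proteases destroy them. Intact proteins tend to fare better. We could therefore discard a good antigen with every control looking fine.

So we are not happy with the plan as it stands. We should keep the pools and rank all eight by overnight ELISpot, accepting that this favours circulating effector cells. Support for the day 7 problem is preliminary, and results vary between laboratories. Before recruiting the full cohort, we should therefore run a known antigen pool in both assays on a few infected donors, to confirm that our overnight readout works and see whether the longer culture loses responses.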